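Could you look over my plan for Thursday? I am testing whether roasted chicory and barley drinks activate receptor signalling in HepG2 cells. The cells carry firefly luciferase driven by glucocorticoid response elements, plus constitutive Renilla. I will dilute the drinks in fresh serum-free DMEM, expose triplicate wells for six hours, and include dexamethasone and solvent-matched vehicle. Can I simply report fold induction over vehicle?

Yes, go ahead in DMEM. Medium becomes a problem in short aryl hydrocarbon receptor assays, where it can itself raise the reporter a few hundredfold and fetal bovine serum damps that erratically. Those exposures belong in phosphate-buffered saline or pure adult human serum, which can rank agonists differently. Your construct reports on the glucocorticoid receptor, so that reason for changing fluids does not apply.

Divide firefly by Renilla for each well, then divide by the mean vehicle ratio. Confirm that dexamethasone responds and that your drink doses are not toxic.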